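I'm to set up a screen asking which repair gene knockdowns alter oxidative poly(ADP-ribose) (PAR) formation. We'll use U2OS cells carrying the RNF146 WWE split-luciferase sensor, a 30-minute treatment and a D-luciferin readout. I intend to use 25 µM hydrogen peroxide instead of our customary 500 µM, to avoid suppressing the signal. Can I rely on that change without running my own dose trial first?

Yes, because my cell line, reporter and exposure time are the ones for which the window is known. Under these conditions, luminescence climbs over roughly 12.5–50 µM and is suppressed beyond that. Our customary dose is ten times the ceiling, so I could be judging every knockdown against an understated control response. The reason for the suppression is unsettled, but lowering the dose works regardless.

What the screen still needs is a way to tell altered PAR from unrelated changes in brightness. I'll put the same knockdowns into a matched line carrying the nonbinding R163A mutation in the WWE on the N-terminal luciferase fragment. Every knockdown gets vehicle and peroxide wells in both lines. After treatment, I'll switch to medium with 150 µg/mL D-luciferin, wait four minutes and read.

I'll divide peroxide counts by the corresponding vehicle counts and compare those ratios with the nontargeting control. A sensor increase with a flat mutant indicates PAR, while similar dimming in both won't count as reduced PAR. I'll write 25 µM into the protocol and start the screen.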